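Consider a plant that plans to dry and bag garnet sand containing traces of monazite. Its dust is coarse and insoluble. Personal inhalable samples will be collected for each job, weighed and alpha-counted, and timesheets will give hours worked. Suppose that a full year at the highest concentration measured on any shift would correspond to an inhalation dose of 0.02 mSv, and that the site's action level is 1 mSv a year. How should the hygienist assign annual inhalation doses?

Begin by asking whether a severalfold error could bring anyone near the action level. In workers who inhale coarse, insoluble thorium-bearing dust, bioassay can imply intakes several times those assigned from job-group air samples. The size of that gap depends on assumed particle size and breathing mode, and which estimate is right is unresolved. A cross-check earns its cost when doses approach several mSv a year and the signal should be detectable.

Here, a whole year at the worst concentration gives 0.02 mSv. Five times that is only 0.1 mSv, a tenth of the action level. Air sampling with the ordinary corrections is therefore sufficient, and the calculation runs as follows.

1. Divide the dust mass on each filter by the deposit area to obtain the loading L in mg/cm².
2. Calculate the percentage of alpha counts lost as 30.3L − 4.90L² + 0.283L³. Divide the blank-corrected activity by (1 − loss/100). At 0.5 mg/cm², the loss is about 14%, so the divisor is 0.86. Filters analysed by digestion and mass spectrometry would not need this step.
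3. Divide the corrected activity by the volume sampled to obtain Bq/m³.
4. Take the arithmetic mean for each job, because a geometric mean understates cumulative intake. Review any group whose geometric standard deviation reaches 2.5, and sample its most exposed members repeatedly.
5. Multiply the mean by hours worked and a breathing rate suited to the task, such as 1.2 m³/h for light work or 1.7 m³/h for heavy work. Add the intakes for anyone who holds several jobs.
6. Multiply the annual intake by the dose coefficient for the dust's particle size and absorption type, making sure that both refer to the same activity, whether gross alpha or thorium-232.

No multiplier from other operations should be applied. The hygienist should record these air-based doses without bioassay, and revisit the decision if the feed or process changes.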